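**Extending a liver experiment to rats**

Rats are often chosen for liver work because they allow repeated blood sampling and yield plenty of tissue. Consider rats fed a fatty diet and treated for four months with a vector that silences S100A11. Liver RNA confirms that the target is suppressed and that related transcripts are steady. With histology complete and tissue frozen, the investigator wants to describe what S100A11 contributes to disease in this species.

First blot treated and control livers for S100A11 and S100A10, using paralog-specific antibodies validated in rats. In mice, sustained S100A11 silencing can lower S100A10 protein unnoticed by qPCR or brief culture experiments. Such loss could overstate fibrosis protection and, by promoting tumors in fatty liver, obscure an antitumor effect. The evidence is limited, so test whether rats share this response. If the protein falls, silence S100A10 alone in another group to learn how liver fat responds, because laboratories disagree on the direction. Meanwhile, credit the outcomes to the treatment.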